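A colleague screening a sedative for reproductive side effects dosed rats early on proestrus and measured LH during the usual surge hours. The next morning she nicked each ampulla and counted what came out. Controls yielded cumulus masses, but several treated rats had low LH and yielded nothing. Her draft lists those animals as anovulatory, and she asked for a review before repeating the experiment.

The draft can claim only that normally timed ovulation was disrupted. If dosing advanced ovulation, the oocytes could already have left the ampulla. Limited evidence suggests this happens in stressed mice, so it needs checking in these rats.

In the repeat, she should remove both oviducts whole and, wherever the ampulla yields nothing, open the tube down to the uterus, noting how many oocytes appear and where. Downstream oocytes suggest early release, which an earlier collection could confirm. A rat qualifies as "no ovulation detected" only when both tubes prove empty throughout.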